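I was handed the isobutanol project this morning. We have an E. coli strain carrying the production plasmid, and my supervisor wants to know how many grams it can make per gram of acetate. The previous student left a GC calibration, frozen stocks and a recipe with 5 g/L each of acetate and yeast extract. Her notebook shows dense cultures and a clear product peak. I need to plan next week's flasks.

What tells me that the peak comes from acetate? Isobutanol derives from pyruvate, which yeast extract can readily supply. For acetoin and butanediol, also made from pyruvate, this much extract can give healthy growth with almost no product from acetate. I could subtract a no-acetate control, but an accurate zero would still leave me without a process.

So my first job is the medium. I'll use buffered mineral salts, trace metals, B vitamins, 5 g/L acetate and a single starting addition of 0.88 g/L aspartate. Washed cells will go in at OD600 0.5, at 30°C. I'll also put the plasmid into a host missing ldhA and adhE, since shaking doesn't make those deletions irrelevant.

I'm borrowing a diol recipe, so I have to test it for isobutanol. I'll run 0, 0.44, 0.88 and 1.76 g/L aspartate, each with and without acetate. Yield will be the isobutanol difference within each pair divided by acetate consumed. I'll keep the smallest dose that preserves that difference, then check that production outlasts the aspartate.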